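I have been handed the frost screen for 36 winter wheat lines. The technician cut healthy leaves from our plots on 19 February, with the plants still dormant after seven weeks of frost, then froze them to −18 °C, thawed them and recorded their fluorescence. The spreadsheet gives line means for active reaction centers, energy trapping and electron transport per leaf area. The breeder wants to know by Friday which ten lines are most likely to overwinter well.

Can these leaves speak for whole plants? I would doubt it if they had been freshly hardened, because wheat sampled before prolonged natural frost predicts survival poorly. These had seven weeks of frost and were cut undamaged before spring growth, so that concern does not apply.

I will rank the existing means, with higher values meaning hardier lines. As on any run, I will confirm that the indicators correlate negatively with dissipation, Fo²/Fm, where Fo and Fm are minimal and maximal fluorescence. Then the top ten go to the breeder for regrowth testing.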